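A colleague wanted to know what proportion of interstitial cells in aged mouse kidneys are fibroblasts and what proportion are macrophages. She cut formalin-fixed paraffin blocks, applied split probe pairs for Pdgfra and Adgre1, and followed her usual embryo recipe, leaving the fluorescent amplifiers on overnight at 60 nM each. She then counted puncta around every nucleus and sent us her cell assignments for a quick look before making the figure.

Repeat the staining with each HCR hairpin diluted to 6 nM, and leave the 12 to 16 hour amplification as it is. For 500 µL, that means 1 µL of each of the four 3 µM stocks, separately heated and cooled, in 496 µL of amplification buffer.

The embryo recipe may be adding puncta of its own. Over a long incubation, surplus hairpins probably adhere to tissue or assemble without an initiator, which would make both populations look larger. Her images alone cannot show by how much. A briefer incubation is a poor remedy, because kidney is strongly autofluorescent and real puncta need to stay bright.

The dilution has only one laboratory's experience behind it, so she should verify it in mouse kidney. She should stain serial sections at 6, 20 and 60 nM, pair each with a no-probe section, and include one without hairpins to reveal autofluorescence. The lowest concentration that retains known positive cells is the one to use. Before plotting, she should also confirm that few cells score for both markers.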